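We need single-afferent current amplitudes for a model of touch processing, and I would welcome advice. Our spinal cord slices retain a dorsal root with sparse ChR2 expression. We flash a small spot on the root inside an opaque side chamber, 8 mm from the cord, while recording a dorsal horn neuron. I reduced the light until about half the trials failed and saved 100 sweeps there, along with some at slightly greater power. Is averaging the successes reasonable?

The usual approach is to average successes near threshold, and its flaw appears when brief light lands directly on terminals. Slow local depolarization may then produce late, miniature-sized events, understating strength by half or more. Support for this is uneven across laboratories, so anyone illuminating terminals should vary the energy and look for the plateau.

Your light stays in a chamber 8 mm away. Local photocurrent cannot spread passively that far, so the synapses receive either a full conducted spike or nothing. Averaging your successes is appropriate.

Set the detection window to allow for conduction along the root, and classify each sweep against baseline noise. Make the routine checks for a single monosynaptic input: successes should have a consistent waveform and delay, and your slightly brighter runs should show fewer failures without a jump in success size. Then take the mean baseline-subtracted peak of the successes as that afferent's amplitude.

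In your model, do not treat the 50% success rate as release probability, because many failures simply mean that the axon did not fire.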